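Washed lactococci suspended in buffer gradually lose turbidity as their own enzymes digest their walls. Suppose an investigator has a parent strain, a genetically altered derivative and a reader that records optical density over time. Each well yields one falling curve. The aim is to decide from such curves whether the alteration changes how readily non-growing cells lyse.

Begin with the signal. Blank-corrected OD600 roughly tracks intact cells, so the reading at time t divided by the initial reading estimates the fraction remaining. Percentage lysis is therefore 100 × (1 − ODt/OD0).

The rate of loss depends on the hydrolases, the wall they attack and the state of the membrane. For a strain difference to appear, its cause must survive the assay, and enough cells must lyse to lift it above noise.

Triton X-100 supplies plenty of lysis, but permeabilizing both strains can remove a cause located in the membrane. Plain buffer at 30 °C preserves that cause but may yield two nearly flat curves. Warming increases lysis without detergent, so **plain buffer at 37 °C must be a main comparison**. Separating the effects of warmth and detergent then requires all four combinations, which gives this procedure.

1. To estimate biological variation, grow three or more independent cultures per strain to about OD600 0.6.
2. To remove nutrients, spin at 5,000 × g for 15 minutes at 4 °C, wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in it to about 0.7.
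3. Test every suspension with and without 0.05% Triton on separate plates at 30 and 37 °C. Sacrifice optional controls before the warm pair.
4. Read at 15-minute intervals, prolong flat runs, and apply the formula.
5. Weigh each within-condition strain gap, in either direction, against culture variation, and repeat another day.

It follows that a gap persisting in detergent points toward hydrolases or wall. One found only without detergent, with equal halos on killed Micrococcus agar, points toward the membrane. Restoring the altered element checks the genetic cause.

The membrane account is a hypothesis drawn from a single strain family. It predicts no particular effect size, and growing cultures need their own test.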